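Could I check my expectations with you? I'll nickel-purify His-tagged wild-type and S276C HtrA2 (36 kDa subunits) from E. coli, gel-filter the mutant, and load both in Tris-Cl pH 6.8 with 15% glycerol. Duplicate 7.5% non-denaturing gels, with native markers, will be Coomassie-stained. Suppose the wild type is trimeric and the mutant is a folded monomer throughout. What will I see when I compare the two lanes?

The comparison is between a trimer of about 108 kDa and a monomer of 36 kDa. For compact proteins, the radii would be roughly 3.5 to 4 nm and 2.5 nm. Both should enter a 7.5% gel, which will retard the trimer more.

Charge could oppose that separation. Serine to cysteine adds at most one negative charge per subunit in an alkaline gel, and that would speed the mutant. More significantly, the trimer carries three times the charge with only about 1.4 times the radius. In pure water this could double its mobility, but counterion screening makes mobility depend more on surface charge density, reducing the advantage to roughly 1.4-fold or less. Against this, sieving at 7.5% should favour the monomer by roughly twofold. Cancellation would require an unusually large charge advantage, so sieving should win, as it normally does for oligomers of a single protein.

The separation could also be lost if the monomer ran with the buffer front or neither protein migrated. Assuming the usual Tris-glycine system, the pH 6.8 sample buffer is only a temporary environment, and separation occurs at about pH 9. A modestly charged protein may stack poorly and give a broad band, but it should move towards the anode well behind the dye. Even a monomer that reached the front would remain distinguishable from a retarded trimer. A few micrograms per lane is ample for Coomassie.

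The expected result is one main band in each lane, with the mutant clearly further down the gel, at roughly 1.3 to 2 times the wild-type distance on both duplicates. The bands need not align with 36 and 108 kDa markers, because those proteins have different charges and shapes. The relative shift will show the difference, while calibrated gel filtration of both proteins would support the size assignments.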